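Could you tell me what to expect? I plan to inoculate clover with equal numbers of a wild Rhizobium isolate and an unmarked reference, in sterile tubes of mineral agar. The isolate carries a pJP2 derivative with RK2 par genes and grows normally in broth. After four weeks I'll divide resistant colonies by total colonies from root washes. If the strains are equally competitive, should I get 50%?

Only if four weeks of descendants keep an accessory they don't need. Growing populations tend to fill with members that have escaped a cost. HIV copies decline in dividing T cells, for instance, probably because cells expressing viral genes get outgrown.

In your tubes, any escapees would be plasmid-free cells of your isolate, scored as reference. If half retained the plasmid, a true tie would read as 25%, and you would wrongly report a weak competitor.

I can't predict your number. Limited evidence suggests that roughly a quarter of wild isolates readily lose this vector despite par, and normal growth doesn't exclude it. Inoculate extra tubes with your isolate alone, plate without antibiotic at four weeks, and patch at least 100 colonies onto antibiotic. With nearly all resistant, expect about 50% from a tie. Otherwise, use strain-specific PCR on the mixture's sensitive colonies, and add those belonging to your isolate to its count.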